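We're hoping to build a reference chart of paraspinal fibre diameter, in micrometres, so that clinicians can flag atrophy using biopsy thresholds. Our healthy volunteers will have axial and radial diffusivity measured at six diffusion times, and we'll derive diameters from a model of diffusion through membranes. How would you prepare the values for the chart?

Absolute sizes from random permeable barrier fits depend heavily on assumed free diffusivity, D0, however lifelike they seem. Too high a setting could make healthy fibres look atrophied, and too low could conceal atrophy.

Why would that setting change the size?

The fitted time scale and membrane density shift to offset the wrong D0, and diameter is calculated from all three.

Estimate D0 through free regional fits, then repeat with it fixed at axial diffusivity, at your estimate and lower. Publish rankings that persist across all four, and don't apply biopsy thresholds.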